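YAP1 can glow in the nucleus under a microscope yet be nearly missing from isolated nuclei. This gene regulator binds loosely and escapes during lysis and washing, while histones remain. Crosslinking intact cells retains it.

In leaves, the actin-organising complex ARP2/3 can wash out during antibody staining, even where actin labels well. Ordinary fixative probably anchors it inadequately, and an earlier crosslinking step keeps it. Both preparations spare a robust reference while losing the target.

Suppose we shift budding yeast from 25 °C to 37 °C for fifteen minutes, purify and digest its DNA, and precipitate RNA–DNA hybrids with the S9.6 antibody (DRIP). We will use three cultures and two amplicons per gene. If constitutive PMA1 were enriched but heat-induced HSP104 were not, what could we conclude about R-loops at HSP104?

Once again, an association must withstand processing to be counted, and the frailest go first.

| Role | Nuclei | Leaves | Yeast |
|---|---|---|---|
| Treatment | Lysis | Detergent | Extraction, digestion |
| At risk | YAP1 | ARP2/3 | Induced hybrids |
| Survivor | Histones | Actin | Constitutive hybrids |

We could conclude only that no HSP104 hybrids were detectable after purification. Calling them absent from cells would go too far.

DRIP can miss acutely induced R-loops despite a successful control elsewhere. Instability is the probable reason, although direct evidence is limited to one gene. To test HSP104, express FLAG-tagged RNase H1, a hybrid-binding enzyme, and crosslink with 1% formaldehyde for ten minutes at culture temperature before pelleting. Quench, lyse, sonicate and immunoprecipitate the tag. Take its occupancy as indirect evidence of hybrids if it exceeds that in unshifted cells, at an intergenic site and in heated empty-vector cells.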